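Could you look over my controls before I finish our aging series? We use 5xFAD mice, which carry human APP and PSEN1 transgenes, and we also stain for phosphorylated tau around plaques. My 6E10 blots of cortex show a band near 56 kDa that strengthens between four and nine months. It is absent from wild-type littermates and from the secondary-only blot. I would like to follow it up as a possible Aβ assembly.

Go ahead with the controls you have. An extra tau-only transgenic lane is needed when mice express human tau alongside human APP, because mutant human tau brain can give a 6E10 band near 55 kDa, possibly through cross-reaction. Your mice carry only APP and PSEN1 transgenes. The tau you stain is mouse tau, so wild-type littermates are the right comparison. Quantify the band against a loading control, and follow it up as usual with Aβ end-specific antibodies and an APP C-terminal blot to distinguish an assembly from APP fragments.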